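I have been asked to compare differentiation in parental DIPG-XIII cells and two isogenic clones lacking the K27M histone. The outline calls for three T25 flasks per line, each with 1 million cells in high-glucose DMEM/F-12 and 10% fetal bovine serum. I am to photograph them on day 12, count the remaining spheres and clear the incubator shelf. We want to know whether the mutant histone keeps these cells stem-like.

Day 12 falls in the stretch when this line has lost its spheres and attached, with or without K27M. The parental cells regrow floating spheres only after two to three weeks of increased death, and the knockouts do not. Clearing the shelf then would make an all-or-none difference look minor.

So I need the flasks for five weeks, however poor they look midway. I will spin down the spent medium and return its cells at each feed, check weekly, and grow all three lines in stem medium alongside to catch ordinary growth defects. At weeks four and five, I will average the spheres in ten random fields under the 4x objective and multiply by flask area over field area.

Knockout flasks without spheres will show a failure to regrow. Their progenitors might have differentiated, died or stopped dividing. For any RNA samples, I will keep spheres apart from the attached layer, because attached parental cells eventually shut down ASCL1 and resemble knockouts in expression.

I am booking the shelf through day 35.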